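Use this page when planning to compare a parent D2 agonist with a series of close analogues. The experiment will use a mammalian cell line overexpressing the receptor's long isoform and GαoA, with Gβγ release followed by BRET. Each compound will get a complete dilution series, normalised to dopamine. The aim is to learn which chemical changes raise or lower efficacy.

A quick comparison of curve heights could wrongly suggest that none of the changes affects efficacy. In this kind of assay, very weak and strong agonists can share dopamine's maximum while their potencies remain far apart.

1. Begin with aripiprazole and dopamine, titrated to about 10 µM. The pattern varies between laboratories, and a known weak agonist reveals whether you have it.

2. Run both controls and the analogues in an arrestin recruitment assay with the same read time. Its plateaus range from about 10% of dopamine's to 100%, exposing differences that GαoA can hide. Switching to Gαi1 resolves only a few partial agonists.

3. Supply extra GRK2 in the arrestin cells, since about two thirds of the response can disappear without it.

4. Inspect aripiprazole's GαoA plateau before comparing analogues. If it is distinctly low, read submaximal heights normally, allowing that stronger partial agonists may still appear full. If it is level with dopamine's, judge each chemical change by its effect on the arrestin maximum.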